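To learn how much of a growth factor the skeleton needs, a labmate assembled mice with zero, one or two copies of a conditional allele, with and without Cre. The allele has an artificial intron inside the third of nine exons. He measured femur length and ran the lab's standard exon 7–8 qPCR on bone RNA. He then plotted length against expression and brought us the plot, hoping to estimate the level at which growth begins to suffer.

A threshold read from this plot could overstate how much intact message bone needs. His expression axis includes any transcripts in which the artificial donor has joined exon 4 and cut out the back part of exon 3. At a locus prone to this, some RNA is defective even without Cre, although total levels may look normal, and almost none keeps that part after recombination.

We advised rebuilding the axis with an assay bridging the back part of exon 3 and exon 4. He should calculate 100 × 2^(−ΔΔCt) against wild type for each assay and compare them within every genotype. Lower bridging values would support skipping. Sequencing RT-PCR products from exon 2 to several later exons would confirm it and could reveal retained cassette, which the bridging assay would also count.

He also needs an insertion site where losing that part breaks the reading frame and brings an early stop. Otherwise the shortened factor might remain active, and neither axis would track function. Protein measurements would help.

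Some artificial introns appear harmless, others do not, and how many skip is unknown. He should test this line without borrowing a correction factor.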